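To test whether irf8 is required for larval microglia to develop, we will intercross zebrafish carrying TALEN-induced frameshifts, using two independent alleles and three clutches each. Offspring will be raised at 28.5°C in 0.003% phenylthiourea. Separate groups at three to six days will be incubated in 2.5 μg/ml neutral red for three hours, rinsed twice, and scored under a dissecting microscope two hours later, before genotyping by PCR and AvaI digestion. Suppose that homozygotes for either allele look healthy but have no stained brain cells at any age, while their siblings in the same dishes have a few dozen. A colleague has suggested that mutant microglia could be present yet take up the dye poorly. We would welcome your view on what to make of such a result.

This result would be good evidence that irf8 is required for larval microglia to develop through six days.

Your colleague is right that neutral red reports accumulation in acidic lysosomes. For that to mislead here, however, every mutant microglial cell would have to remain invisible after three hours in dye, at every age tested. Weak uptake or delayed maturation would more probably give faint cells, reduced counts or staining that appears later. A fall from a few dozen to none is much more simply explained by missing cells, particularly as irf8 directs myeloid progenitors towards the macrophage fate from which microglia arise. An apoeb in situ would answer the colleague independently of dye uptake, but I would expect it to agree.

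Siblings in the same dishes control for staining conditions and phenylthiourea, and scoring before genotyping guards against bias. Two independent alleles across three clutches each make an unrelated mutation very unlikely, while the healthy appearance argues against general developmental delay. I would report that the mutants lack detectable microglia from three to six days.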